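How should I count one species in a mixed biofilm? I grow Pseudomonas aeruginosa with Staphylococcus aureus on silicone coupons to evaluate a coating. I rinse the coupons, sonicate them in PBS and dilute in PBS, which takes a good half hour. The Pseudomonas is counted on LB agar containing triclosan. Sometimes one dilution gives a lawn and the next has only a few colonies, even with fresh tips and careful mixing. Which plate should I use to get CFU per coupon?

Use neither, and repeat the count on Vogel–Bonner minimal agar without triclosan. Your buffer and plates are the likely cause. Half an hour in PBS can keep viable P. aeruginosa from growing into colonies on LB-triclosan. The effect seems to depend on cell density, which would explain the sudden drop, and it varies by strain. You could end up crediting the coating for cells the agar missed, and a standard correction would not help.

The minimal agar selects by metabolism and recovers cells after PBS. Alternatively, keep your plates and rinse, sonicate and dilute entirely in LB, working cool and fast. Once counts fall about tenfold per dilution, CFU per coupon is colonies × dilution factor × suspension mL ÷ plated mL.

This rests on one laboratory's findings and is unconfirmed for biofilms. Put three independent pure cultures through your actual procedure in each liquid, then plate on selective agar and plain LB. Choose a combination where the two counts roughly match. Also plate a staphylococcus-only coupon to confirm that it is suppressed.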